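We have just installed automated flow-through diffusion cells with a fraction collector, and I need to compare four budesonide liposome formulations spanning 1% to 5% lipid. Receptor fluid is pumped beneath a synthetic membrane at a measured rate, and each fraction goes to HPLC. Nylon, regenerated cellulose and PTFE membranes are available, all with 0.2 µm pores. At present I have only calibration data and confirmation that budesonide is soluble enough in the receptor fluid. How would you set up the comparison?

The natural first move is to screen membranes with budesonide solution and keep whichever separates it most from a typical formulation. That can select a membrane that traps liposomes and so manufactures slow release. Pumping fresh fluid underneath does not prevent trapping on the donor side, and membranes that look interchangeable with solution can put your formulations in different orders.

1. Cross all four formulations with all three membranes, aiming for six replicates. The 5% formulation is the one you can least afford to skip. As a control, dissolve budesonide at the same concentration in the formulations' solvent, if solubility allows.

2. Soak the membranes in receptor fluid beforehand. Give PTFE a trial, but confirm that it wets, especially if your fluid is mostly water.

3. Collect fractions for around eight hours. Multiply each fraction's concentration by its volume, keep a running total and divide by the membrane area to obtain Q. Keep flow and tubing identical, and correct times for the delay in reaching the collector.

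4. Fit a line to the straight section of Q versus √t. Its gradient is the release rate, and the square of its horizontal intercept is the lag.

5. Recover each membrane, cut it into pieces and sonicate it in ethanol for 15 minutes. Express the extracted budesonide as a percentage of the dose.

6. For every donor, estimate rate ratios between membranes with confidence intervals. A ranking reversal, or ratios that depend on lipid level beyond replicate noise, implicates at least one membrane.

7. Eliminate any membrane on which lower rates accompany longer lags and heavier retention. Look for one that keeps lag and retention small for all four formulations. Judge this comparatively, as there are no established cutoffs.

8. Analyze some fractions for lipid, because high rates could reflect liposomes crossing or breaking.

Evidence across drugs and instruments is sparse, so recheck whenever the system changes. Any claim about tissue permeation will need its own experiment.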